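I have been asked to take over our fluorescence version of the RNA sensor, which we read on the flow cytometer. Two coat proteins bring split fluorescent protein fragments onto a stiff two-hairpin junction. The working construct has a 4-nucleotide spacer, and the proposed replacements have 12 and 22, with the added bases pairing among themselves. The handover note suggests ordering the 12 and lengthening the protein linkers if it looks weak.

I need angles before I order. The additions are 8 and 18 nucleotides, which make only 4 and 9 pairs. Multiplying pairs by 33 degrees gives about 130 and 300. So the 12 turns the fragments largely away from each other, and longer linkers probably won't rescue it. The 22 comes most of the way around, and its extra reach should merely weaken the signal. I'll favor the 22. Since the rule is inferred from luciferase on one scaffold family, I'll check the folds and scan 0 to 24 added nucleotides.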